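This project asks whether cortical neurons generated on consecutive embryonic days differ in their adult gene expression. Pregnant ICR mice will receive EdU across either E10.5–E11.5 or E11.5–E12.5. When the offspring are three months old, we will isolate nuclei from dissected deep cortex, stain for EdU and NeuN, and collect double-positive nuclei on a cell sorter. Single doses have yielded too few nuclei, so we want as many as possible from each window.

Dosing will be chosen for pup survival first, because sorting requires reared adults. Using four-hour spacing in both groups would look well matched, but it risks losing almost the whole later group around birth. Tolerance appears to change with embryonic stage.

Separate dams will cover each window, at 15 mg/kg intraperitoneally per injection. The earlier group will receive six injections four hours apart, with breeding sized for about 40% pup loss. The later group will receive four injections six hours apart. Its survival rate is not well characterized, so pilot litters from both groups will be followed to weaning, with stillbirths and abandonment recorded. Heavy losses will prompt fewer, more widely spaced injections.

Sections from newborns will be compared with single-dose controls, and we expect about five to six times the labeled subplate density. Adult coverage will be double-positive nuclei divided by all NeuN-positive nuclei, with dissection boundaries held constant. We will not interpret the two fractions' sum as proof of complete labeling, because inherited label lets the windows overlap.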